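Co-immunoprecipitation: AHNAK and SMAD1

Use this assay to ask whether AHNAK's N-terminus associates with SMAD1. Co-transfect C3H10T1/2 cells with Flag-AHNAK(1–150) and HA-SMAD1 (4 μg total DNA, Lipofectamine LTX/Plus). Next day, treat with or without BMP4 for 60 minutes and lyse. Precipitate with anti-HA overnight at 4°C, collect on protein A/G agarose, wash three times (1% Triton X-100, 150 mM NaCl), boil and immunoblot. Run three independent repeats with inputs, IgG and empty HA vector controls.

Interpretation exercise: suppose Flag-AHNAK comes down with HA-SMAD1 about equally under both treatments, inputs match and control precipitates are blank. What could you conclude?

I start with the cells making the fragment. Lipofection can kill some, so could I be seeing association in dying cells? Detached cells mostly leave with the medium, and the tagged proteins should come largely from attached cells that are still translating. Damaged cells would have to supply much of the recovered complex to mislead me, and I see no reason to expect that from a day's expression of this short fragment.

At lysis, soluble protein enters the extract, while aggregates and some chromatin-bound SMAD1 stay in the pellet. Overnight, partners can exchange and SMAD1 can lose phosphate unless phosphatases are inhibited. Much of the overexpressed SMAD1 may also never have been activated. Together these could plausibly hide a BMP4 effect on a small pool, which limits what I can read into equal bands but doesn't undo the association.

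The antibody then captures HA-SMAD1, free fragment stays in the supernatant, and the washes remove weak binders. Those losses reduce signal. Could the fragment instead be sticking to beads or antibody? It would then appear in the IgG or empty HA vector precipitates, and both are blank. Boiling releases antibody light chain too, but that runs near 25 kDa, above a fragment of roughly 18 kDa, and would also appear in the controls. Matching inputs make unequal expression an unlikely influence on the final bands.

I would conclude that AHNAK residues 1–150 are sufficient to associate with SMAD1 under these overexpression conditions, that added BMP4 isn't required, and that 60 minutes of treatment makes no detectable difference to recovery. This doesn't establish direct binding or the behaviour of endogenous full-length AHNAK. To make the further claim that association is independent of SMAD1 phosphorylation, I would first check phospho-SMAD1 in the inputs and precipitates.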